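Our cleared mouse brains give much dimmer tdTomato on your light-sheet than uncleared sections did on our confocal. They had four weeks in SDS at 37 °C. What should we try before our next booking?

My best bet is that four weeks in SDS has denatured or washed out much of the tdTomato. Lost fluorescence rarely returns, so I would try immunostaining these brains and shortening the clearing for the next batch.

First, cut a 1 mm slice from one cleared brain and image it on your confocal beside an uncleared section, at the same settings and depth. Do this after washing in PBS, then again after a day in your mounting medium. That separates the three likely causes:

1. If it is already dim in PBS, the loss happened during clearing. Wash out the SDS for two or three days in PBS with 0.1% Triton X-100, then stain with an anti-RFP antibody and a far-red secondary. Start at about 1:200 for two to three days per antibody on the slice. Whole brains can need two weeks or more per antibody and still stain unevenly, so 1 to 2 mm slabs are the safer fallback.

2. If it dims only after mounting, suspect the medium. Make fresh RIMS or a similar aqueous medium at about pH 7.5, and equilibrate in the dark for only as long as transparency requires.

3. If it stays bright, the problem is probably in the imaging. Light-sheet objectives usually have a lower numerical aperture and collect much less light. Bring the slice so we can check the 561 nm excitation, emission filter, sheet alignment and exposure. Signal that fades mainly with depth points to incomplete clearing or index matching.

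For new brains, post-fix overnight in fresh 4% PFA, keep the SDS at pH 8 to 8.5, and stop as soon as they are evenly translucent, since index matching supplies the final transparency. Hemispheres clear sooner, and SHIELD treatment before SDS protects fluorescent proteins well.

Keep the remaining brains in PBS with 0.02% azide, cold and dark, but wash them warm first because SDS precipitates in the fridge.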